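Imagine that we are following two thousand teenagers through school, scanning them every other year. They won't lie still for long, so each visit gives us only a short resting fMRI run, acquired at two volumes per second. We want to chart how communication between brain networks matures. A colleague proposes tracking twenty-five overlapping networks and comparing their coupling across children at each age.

Surprisingly, you should expect better agreement between children with more edges to estimate. Coarse networks lump different signals together, which probably invents connections. Give stochastic PROFUMO 100 or 150 modes, and it keeps those networks while adding their overlapping parts. Coupling becomes sparser and far more consistent.

So fit all three sizes and count the genuine survivors. Classic PROFUMO may spare only forty, and replacing it isn't always sufficient. Then correlate children's Fisher-transformed, regularised partial correlations within each visit. Finally, repeat with time courses regressed without the group prior, because shrinkage can also make children look alike.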